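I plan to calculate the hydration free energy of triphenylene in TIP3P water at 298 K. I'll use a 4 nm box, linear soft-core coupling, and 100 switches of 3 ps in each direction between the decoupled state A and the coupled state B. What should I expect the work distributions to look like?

You are making a large space in very little time. When a change outruns the rearrangement it requires, the surroundings give way late and the extra work becomes heat. Here water will linger inside the growing rings, pushing insertion work upward. Expect the forward and negated backward distributions to sit well apart, leaving an unreliable estimate.

Keep soft-core, but add enveloping distribution sampling (EDS) with negative smoothness s and a moving offset E. This pulls ΔU = U_B − U_A toward E, so lingering water triggers stronger coupling and leaves earlier, wasting less work. Measure the mean μ and standard deviation σ of ΔU in both equilibrated end states. Set E = (1−λ)μ_A + λμ_B and start with s = −10kT/(|μ_A−μ_B| + 2σ_A + 2σ_B). Include the changing offset in the work, add E(1) to the Bennett estimate, and lengthen the switches if overlap stays poor.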